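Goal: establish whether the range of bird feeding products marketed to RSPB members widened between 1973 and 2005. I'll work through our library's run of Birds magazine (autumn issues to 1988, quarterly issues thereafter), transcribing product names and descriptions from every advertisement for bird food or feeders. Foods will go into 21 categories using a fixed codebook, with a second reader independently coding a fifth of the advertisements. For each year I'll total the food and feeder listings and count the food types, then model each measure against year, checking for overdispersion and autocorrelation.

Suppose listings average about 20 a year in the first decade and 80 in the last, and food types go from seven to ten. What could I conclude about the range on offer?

I first want to know whether an early year and a late year represent the same amount of looking. Up to 1988 I have one autumn issue per year, and afterwards I have four issues. Twenty listings in one issue is 20 per issue, and 80 across four is also 20 per issue. The change in sampling is therefore large enough to produce the entire rise, even if the same advertisers simply repeated the same products. Autumn might carry more feeding advertisements than other seasons, so dividing by four could hide some real growth, but the annual totals can't tell me.

Would food types escape this, since repeats count only once? I think they would only partly. Four issues give more chances to catch an occasionally advertised food, and they add spring and summer products that an autumn issue might never have carried. Going from seven to ten of 21 categories is quite plausible with four times the listings and three extra seasons. The fixed codebook and second reader keep classification consistent, but neither they nor the checks for overdispersion and autocorrelation equalize coverage. A model against year would readily turn a step after 1988 into an apparent trend.

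So I couldn't conclude from these figures that the range widened, because they are compatible with no change. I would make the main analysis one autumn issue per year throughout 1973 to 2005, counting distinct products and food types after removing duplicates. That matches both effort and season, which an offset for issue number would not. The full quarterly series can be analyzed separately from 1989. If distinct products and types rise in the autumn-only series, I would accept that the advertised range widened. If that series is flat and the totals jump in 1989, the rise comes from reading more issues.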